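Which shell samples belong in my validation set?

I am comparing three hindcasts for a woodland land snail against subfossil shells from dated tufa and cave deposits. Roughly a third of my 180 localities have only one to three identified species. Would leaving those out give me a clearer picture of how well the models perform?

Best answer: Your AUC could actually get worse. Species-rich localities, even ones lacking your snail, may cluster where the models predict suitable habitat. Keeping only those can depress specificity, AUC and the true skill statistic while lifting sensitivity and precision. This is not widely tested, so fix thresholds on modern data and inspect your absences. If a larger share of rich than poor ones is predicted suitable, specificity will decline. Score everything, step the minimum up to about five species while both classes remain plentiful, and ask whether the model ranking survives.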